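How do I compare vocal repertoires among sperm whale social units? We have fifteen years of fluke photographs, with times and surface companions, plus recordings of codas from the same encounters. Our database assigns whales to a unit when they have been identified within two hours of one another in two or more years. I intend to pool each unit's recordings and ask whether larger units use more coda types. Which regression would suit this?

**Best answer:** Such lists grow by accumulating links that never expire. A large, vocally varied unit could therefore be two units that gradually joined, even without an obvious bridging whale.

Before any regression, build yearly networks, scoring pairs as twice their days clustered together over their summed days identified. Look for modularity above roughly 0.3, and follow those subsets across years. If separation becomes sustained companionship, keep two repertoires and date the merger. If contact fluctuates, label subgroups within one unit. That distinction lacks a validated threshold, so fit your model both ways.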